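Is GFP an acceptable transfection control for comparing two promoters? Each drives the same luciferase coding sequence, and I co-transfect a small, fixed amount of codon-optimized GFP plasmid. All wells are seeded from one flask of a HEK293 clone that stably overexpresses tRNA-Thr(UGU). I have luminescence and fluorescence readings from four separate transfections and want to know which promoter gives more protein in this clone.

Yes, divide by GFP. It becomes a misleading control when tRNA supply differs between the conditions being compared, because extra tRNA-Thr(UGU) can lift even an optimized GFP that barely uses the matching codon. Your wells all contain the same clone, so any lift from the tRNA is shared by both promoter groups and cancels.

Subtract the untransfected background from each reading and calculate luciferase/GFP for every well. Within each transfection, divide the mean for one promoter by the mean for the other, then report the average and spread across your four repeats.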